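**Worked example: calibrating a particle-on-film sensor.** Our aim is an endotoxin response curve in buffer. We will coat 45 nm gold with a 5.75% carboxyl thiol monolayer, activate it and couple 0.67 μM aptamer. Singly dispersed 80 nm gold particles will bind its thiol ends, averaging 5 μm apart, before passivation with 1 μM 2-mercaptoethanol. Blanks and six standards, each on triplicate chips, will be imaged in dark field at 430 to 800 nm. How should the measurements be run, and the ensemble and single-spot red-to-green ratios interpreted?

I'll picture myself as one aptamer, fixed to the monolayer at one end and holding an 80 nm particle at the other. In buffer I flex and fold, and endotoxin binding can change the particle's average height. A narrower gap strengthens coupling to the film and reddens the scattering.

What happens to me during transfers? A water rinse removes the ions that support my fold, and drying lets the meniscus press the particle onto the film. That could move it by nanometres, as much as the binding signal, so the colour would reflect my handling. Nothing in the plan requires drying, however, and keeping me immersed avoids this.

Am I alone under the particle? At a rough density of one aptamer per 100 square nanometres, a contact region of around 1,000 square nanometres holds about ten of us. Spacing particles 5 μm apart makes them optically separate, but does not give each a single tether. Our motion is also much faster than a camera exposure, so each spot reports an average gap, influenced by particle shape and film roughness. That limits molecular interpretation without preventing calibration.

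I would run everything in a covered liquid cell, using the same endotoxin-free buffer and temperature throughout. I would record a baseline, add well-mixed standard, wait a fixed time chosen from a pilot time course, and image the same particles while still wet, treating blanks identically. After subtracting background and correcting for lamp and detector response, I would plot each chip's mean change in red-to-green ratio against concentration. This ensemble curve is the calibration, with a rise indicating narrower average gaps and the detection limit set by variation among blank chips. Single-spot changes show how that response is distributed among particles, but I would not read them as counts of endotoxin molecules or individual folding events.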